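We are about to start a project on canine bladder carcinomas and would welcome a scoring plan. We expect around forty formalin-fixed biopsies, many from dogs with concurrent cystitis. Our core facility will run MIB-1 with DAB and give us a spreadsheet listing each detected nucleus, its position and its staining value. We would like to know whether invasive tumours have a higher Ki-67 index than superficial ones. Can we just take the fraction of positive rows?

Look at the cells behind those rows first. In canine cutaneous mast cell tumours, some inflammatory and reactive stromal cells stain with this method, and automated counts include them. If that happens in your biopsies, a more inflamed group could appear more proliferative than it is. Positives per mm² would contain the same unwanted cells.

Have the facility outline the carcinoma, omitting ulcerated surfaces, normal epithelium, larger vessels and lymphoid follicles. Ask your pathologist to note reactive stroma and to class inflammatory cells as under 1%, 1–10% or over 10% of tumour cells. Treat the top class as marked.

Request mean DAB at each nuclear centre on a scale of 0 (darkest) to 255. Begin with strong below 70, moderate at 70–120, weak at 120–170 and negative above 170, adjusting for your software.

Then give most of your effort to a few inflamed biopsies. Trace about 100 positive rows back to the image, identify each cell by morphology, and write down its intensity class.

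If almost all are carcinoma cells, use your planned fraction, expecting some dilution by unstained leukocytes. If a sizeable share are other cells, but these seldom reach the strong class, try strong nuclei per mm² alongside percent positive and total positive density. It is not a proven correction, and it leaves out paler cycling tumour cells. If other cells are frequent among strong nuclei, or their identity is unclear, try pairing Ki-67 with cytokeratin so that only epithelial cells within your outline count.

Unless you restrict the count in that way, flag biopsies with marked inflammation or abundant reactive stroma as unreliable. Compare invasive and superficial tumours twice, with and without the marked class, because dropping it may also drop real fast growers. Present both results, and if the difference appears only with the inflamed biopsies included, report it as unresolved.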